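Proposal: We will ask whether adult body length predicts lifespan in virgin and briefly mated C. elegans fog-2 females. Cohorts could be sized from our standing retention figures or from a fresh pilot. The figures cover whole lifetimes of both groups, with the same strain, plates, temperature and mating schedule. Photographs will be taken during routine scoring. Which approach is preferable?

Review: Reused numbers mislead when they carry the properties of one class into another. A simulation box adequate for a simplified membrane model, for instance, can be too small for an all-atom one. Hermaphrodite figures could likewise promise too many usable deaths here, since about half of virgin females can rupture at the vulva and half of mated ones can hatch progeny internally, leaving 40–45%.

That error requires a change of class, however, and your figures describe these very females under this protocol. Use them without a new pilot. Divide the deaths required by each group's recorded retention. Laboratories report mixed rates, so check your own records for that divisor.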